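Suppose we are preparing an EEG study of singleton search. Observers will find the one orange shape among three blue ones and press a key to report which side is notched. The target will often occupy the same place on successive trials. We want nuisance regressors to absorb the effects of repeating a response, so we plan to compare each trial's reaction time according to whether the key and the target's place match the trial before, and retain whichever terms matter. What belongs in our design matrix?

That screening will tell you to keep just one term, for the same key at the same place. One trial back, repetition saves tens of milliseconds there and almost nothing elsewhere. But older responses do help at other places, perhaps because memory for where they belonged grows less precise. Your single regressor would leave that priming unmodelled.

So look further back. Plot switch-minus-repeat reaction time at lags 1 to 8, splitting by whether the current target's location then held a target, a distractor or nothing.

Next, fit an evidence-accumulation model with a starting bias for every location. After each trial, shrink all the biases, then push them towards the key just pressed, hardest at the target and more gently farther away. Fit two rivals as well, one pushing all locations equally and one pushing only the target's. Hold the colour and position priming rules constant and compare AIC. In this kind of search, the graded version describes behaviour considerably better than either rival.

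Our regressor will be the winning model's trial-by-trial bias towards the required key, computed from the entire sequence.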